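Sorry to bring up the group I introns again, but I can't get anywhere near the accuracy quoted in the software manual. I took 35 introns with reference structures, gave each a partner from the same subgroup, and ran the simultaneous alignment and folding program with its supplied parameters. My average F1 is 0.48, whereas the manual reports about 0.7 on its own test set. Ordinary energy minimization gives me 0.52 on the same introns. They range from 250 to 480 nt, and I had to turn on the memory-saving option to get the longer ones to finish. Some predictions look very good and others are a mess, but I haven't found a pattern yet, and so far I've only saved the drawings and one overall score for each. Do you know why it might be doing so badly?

My best bet is the memory-saving option. Such options often restrict the alignment search or pairing distance, which hurts introns with large insertions and long-range helices. Rerun with pair tables and alignments saved, and plot F1 against length, partner length difference and identity. I would check these causes in order.

1. The search may exclude the right answer. Run five short, well-predicted introns with the option on and off, then a failed long one without it on a larger machine. If it matters, widen the limits or trim peripheral insertions. Some memory-saving modes only cost time, so check the manual.

2. Some partners may be unsuitable, since subgroup members can differ greatly. Try partners of similar length and roughly 60 to 85% identity.

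3. Your scoring may be stricter. Check whether the manual allows pairs shifted by one nucleotide or excludes pseudoknots. Most programs cannot recover both P3 and P7, so rescore both methods under the manual's rules.

4. The manual's test set may be easier. Run its examples to check your installation, but don't expect scores from short RNAs to carry over.

Your 0.52 is plausible for these introns, and a gap of 0.04 may be noise, so compare the scores intron by intron. If nothing helps, try TurboFold with five to ten homologs, or align to a subgroup covariance model with Infernal.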